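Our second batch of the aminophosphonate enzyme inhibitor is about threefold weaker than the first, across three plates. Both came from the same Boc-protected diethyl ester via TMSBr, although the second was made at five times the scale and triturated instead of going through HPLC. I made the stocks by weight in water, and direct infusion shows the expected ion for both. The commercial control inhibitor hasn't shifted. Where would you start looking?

I'd start with the true stock concentrations. Trituration can leave HBr, water and salts, so the second batch probably contains less inhibitor per milligram. Run quantitative phosphorus and proton NMR on both against an internal standard, using a long relaxation delay.

Threefold is a lot for salt alone, so check those spectra for monoethyl ester from incomplete deprotection at scale (CH2 near 3.9 ppm) and N-ethyl amine from the ethyl bromide released (near 3.2 ppm). Both are 28 mass units heavier, and seeing the expected ion excludes neither. For monoester, dry thoroughly and repeat the TMSBr treatment. N-ethyl product needs HPLC, so next time try trapping the ethyl bromide with 3-mercaptopropyl silica plus triethylamine. Otherwise, remake the stocks by measured content, match their pH and retest side by side.

If the gap persists, put a little of batch two through the same HPLC method. Should it stay weak, suspect a potent impurity or a different stereoisomer ratio in batch one.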